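A fluorescent spot marking a nerve terminal in a young mouse's cortex can shift within minutes. Compare images a day apart, and it may be scored as one terminal lost and another gained. More generally, when every failure to find something counts as a biological event, mundane misses inflate the total.

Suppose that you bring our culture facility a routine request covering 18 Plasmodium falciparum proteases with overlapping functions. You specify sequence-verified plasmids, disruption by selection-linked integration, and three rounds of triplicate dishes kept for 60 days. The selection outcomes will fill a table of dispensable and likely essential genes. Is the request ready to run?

We would amend it first. A missing integrant, like a missing spot, can have a mundane explanation, although the mechanisms differ. Here a construct or locus problem recurs in every dish. Our rough working figure is one failure per six dispensable genes, so your table could show three essential proteases even if there are none.

Microscopists can take more frequent pictures, but you need a different genetic test. Replace "likely essential" with "Undetermined (no integrants recovered)". Check for verified knockouts elsewhere, then request DiCre excision of the catalytic region for unresolved genes. We will confirm excision by PCR, compare growth with mock treatment over about four cycles, and report "Essential" only when proliferation ceases.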